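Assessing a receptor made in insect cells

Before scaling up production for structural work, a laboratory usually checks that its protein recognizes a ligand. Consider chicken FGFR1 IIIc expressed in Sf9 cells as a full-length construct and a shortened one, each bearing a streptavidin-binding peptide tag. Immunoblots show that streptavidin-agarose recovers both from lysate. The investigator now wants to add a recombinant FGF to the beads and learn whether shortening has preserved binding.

A ligand band in such an assay arises from two pools, one attached to the receptor and one adsorbed to the support. Hot sample buffer releases both. When the second pool is large, functional and misfolded constructs look alike, and subtraction is unreliable.

Ligand selection is therefore the first decision. FGF1, although a universal FGFR ligand, can adsorb strongly to streptavidin-agarose. The more basic FGF2 is the preferred starting point.

Receptor beads and an equal volume of unloaded beads each receive 5 µg FGF2 for one hour at 4°C. They are washed in lysis buffer containing 0.3% Nonidet P-40, rinsed in PBS and eluted in Laemmli buffer for immunoblotting. Binding is the difference between their ligand signals divided by captured receptor.

These conditions have had little validation, so each new system must first show much less ligand on unloaded beads than on full-length receptor beads. Where FGF1 is necessary, as it may be for IIIb isoforms, supports and blocking treatments should first be screened with ligand alone.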